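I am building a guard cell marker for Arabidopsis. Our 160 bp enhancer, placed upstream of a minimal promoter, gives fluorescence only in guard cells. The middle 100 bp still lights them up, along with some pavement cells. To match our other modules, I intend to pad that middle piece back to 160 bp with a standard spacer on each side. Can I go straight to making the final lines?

Test the padded version first, because it could be completely dark. Removing flanks and replacing them create different spacing and junctions, and can give opposite answers. The pavement cell signal already shows that your middle piece is regulated differently from the whole enhancer.

Compare deletion with equal-length replacement for the left end, the right end and both, alongside the native 160 bp. Score guard cells and other cells separately. Verify any silence with a second spacer and several independent, marker-positive lines. How often plant enhancers behave this way is unclear, so keep the native ends until you know.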